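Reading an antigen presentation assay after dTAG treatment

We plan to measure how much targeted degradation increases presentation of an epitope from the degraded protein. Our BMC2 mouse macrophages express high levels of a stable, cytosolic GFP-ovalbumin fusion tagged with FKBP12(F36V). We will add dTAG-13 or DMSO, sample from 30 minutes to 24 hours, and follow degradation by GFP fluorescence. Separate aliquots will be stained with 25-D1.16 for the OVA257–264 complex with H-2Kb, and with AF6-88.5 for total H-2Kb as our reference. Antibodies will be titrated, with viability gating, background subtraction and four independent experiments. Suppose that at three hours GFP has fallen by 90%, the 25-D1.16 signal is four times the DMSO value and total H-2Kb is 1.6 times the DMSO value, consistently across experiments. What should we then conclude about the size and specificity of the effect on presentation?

The tempting calculation is to divide 4 by 1.6 and report a 2.5-fold specific increase. That treats total H-2Kb as a reference unaffected by degradation of your protein, which it may not be.

When the proteasome destroys the fusion, it can generate many peptides from ovalbumin, GFP and FKBP besides SIINFEKL. Some can pass through TAP and bind H-2Kb. Because peptide supply often limits how much class I leaves the ER, rapidly degrading an abundant, stable protein could bring more H-2Kb to the surface. AF6-88.5 would count those molecules, including the SIINFEKL complexes themselves. Dividing by its signal could therefore remove part of the effect you want to measure.

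A 60% rise is a lot to attribute to one protein, though, and I wouldn't assume that explanation. The compound might alter class I trafficking or activate the macrophages independently of the fusion. It also engages cereblon, so effects on other proteins are possible. Your two stains cannot separate these explanations, and their intensities don't reveal what fraction of H-2Kb carries SIINFEKL, since the antibodies have different affinities and labelling.

Several other worries are reasonably covered. Separate aliquots exclude competition between the antibodies, viability gating limits staining of dead cells, and consistency across four experiments makes chance unlikely. The rapid 90% loss of GFP fits degradation well, although it says little about how efficiently the fragments become epitope. Three hours is also just one point on the curve, because complexes take time to arrive and can outlast their source.

I would conclude with good confidence that dTAG-13 raises surface SIINFEKL presentation about fourfold at three hours, and report the 1.6-fold rise in total H-2Kb separately. The 2.5-fold ratio suggests enrichment of this epitope within the H-2Kb pool, but it is not a corrected effect size, and the data do not yet show that the whole response depends on degrading your target.

To test that, run the same treatment and stains on cells expressing comparable GFP-ovalbumin without the degron. If both signals stay flat, both increases probably follow from degradation of the fusion. If total H-2Kb still rises, the compound has an independent effect, and that line's 25-D1.16 response will estimate its contribution.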